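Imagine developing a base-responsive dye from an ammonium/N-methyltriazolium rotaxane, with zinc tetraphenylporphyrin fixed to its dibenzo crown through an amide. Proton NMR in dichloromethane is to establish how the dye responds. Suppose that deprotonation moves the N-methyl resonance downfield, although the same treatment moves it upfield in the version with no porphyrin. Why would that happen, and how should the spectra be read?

An observed change is a difference between two environments: Δδ = δ(after base) − δ(before base). For this crown, the methyl's Δδ is positive, around half a ppm, and removing the porphyrin removes the reversal.

A positive difference can come from a lower starting value or a higher final one. The protonated molecule might fold, letting the porphyrin shield the methyl until shuttling breaks the contact, an idea drawn mainly from computation. Or the incoming crown might place the porphyrin edge or linker where it deshields the methyl. Both give the same sign, so the sign cannot establish folding. Nor does it imply failed switching.

It follows that ring position should be taken from protons dominated by other influences, namely charge and hydrogen bonding. Their usual values of Δδ persist here: roughly +1.5 ppm for the triazolium C–H, +0.7 for the neighbouring CH₂ and −1.2 for the CH₂ groups bordering the ammonium. No separate positional measurement backs this reading yet. Measure all three, add acid, and accept that the dye shuttles if they show this pattern and then approximately reset.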